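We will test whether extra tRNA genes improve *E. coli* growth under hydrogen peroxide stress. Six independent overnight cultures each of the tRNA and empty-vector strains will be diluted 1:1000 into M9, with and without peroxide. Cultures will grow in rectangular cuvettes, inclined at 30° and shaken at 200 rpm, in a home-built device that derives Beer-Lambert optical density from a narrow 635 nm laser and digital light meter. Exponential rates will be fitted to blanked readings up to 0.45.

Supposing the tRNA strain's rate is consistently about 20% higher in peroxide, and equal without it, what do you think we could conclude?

The natural reading is that the extra tRNA genes help cells grow under peroxide stress without altering their unstressed growth.

A home-built photometer could undermine that if its response were nonlinear in a way that favoured one strain. However, a constant calibration factor cancels from the slope of log density against time, so the readings need not match those of a commercial instrument. Curvature from multiple scattering is generally modest below an optical density of 0.45, and a narrow red laser with a light meter is a reasonable way to measure turbidity. Both strains are also read in the same geometry over the same range, so any remaining curvature would shift their fitted rates similarly. It would not plausibly create a 20% gap across six independent cultures that disappears when peroxide is omitted.

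The straightforward interpretation holds. Relative to the empty vector, the extra tRNA genes increase exponential growth rate by about 20% at this peroxide dose in M9, with no detectable benefit or cost in its absence.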